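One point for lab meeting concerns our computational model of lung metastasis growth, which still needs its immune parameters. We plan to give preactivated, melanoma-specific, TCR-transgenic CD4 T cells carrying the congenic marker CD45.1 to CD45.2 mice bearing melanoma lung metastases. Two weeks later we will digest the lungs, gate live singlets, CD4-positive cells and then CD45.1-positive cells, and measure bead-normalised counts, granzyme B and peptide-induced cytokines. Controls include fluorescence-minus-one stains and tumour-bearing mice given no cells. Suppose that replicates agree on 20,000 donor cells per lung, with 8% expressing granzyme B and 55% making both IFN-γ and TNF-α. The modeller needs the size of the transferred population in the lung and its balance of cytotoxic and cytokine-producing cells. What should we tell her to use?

Before we hand her those numbers, let's see whether the cells we count are the population she means. She wants everything in the lung descended from the transfer, and we are counting donor cells that still stain for CD4 two weeks later.

Host cells leaking into the gate should show up in the mice given no cells, and the fluorescence-minus-one stains help set the boundaries, so I am not worried about background. Beads will not correct for cells lost during digestion, and some recovered cells will come from blood vessels. Those are ordinary limits on what a recovered count per lung means.

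The gate order is different, because it could select on the very property she is asking about. These cells have been preactivated and then exposed to tumour antigen for a fortnight. From T cell biology, I know that strong stimulation can lower surface CD4, and that cytotoxic differentiation can involve losing ThPOK and gaining Runx3, which can silence CD4. Many cytotoxic CD4 cells keep the marker, so loss here is only a risk. But any that lose it are discarded before we look at CD45.1, and they could be disproportionately the killers. Neither agreement between replicates nor our controls would reveal them.

Would that matter enough? Purely as an illustration, another 10,000 donor cells outside the gate, half expressing granzyme B, would make the total 30,000 and move 8% to 22%. The cytokine fraction could shift too, and her model would assign tumour control to the wrong mixture of activities.

Checking costs only a reanalysis, since CD45.1 identifies donor origin regardless of differentiation. We should gate it directly from live singlets, apply the same gate to the no-transfer mice, and treat CD4 as a readout alongside granzyme B and cytokines. I am confident that this is the right denominator, though unsure how far the answer will move.

Let's tell her to use the count and fractions from all recovered CD45.1-positive cells. The figures of 20,000, 8% and 55% stand only if virtually all of those cells remain CD4-positive.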